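Dear colleague,

It is easy to look at a visual neuron's response to flickering bars and decide that its inputs all cover similarly shaped patches. But every bar stimulates many inputs at once, and adding them erases differences that, in models, can create a preference for motion direction. The inputs have to be mapped individually.

Movement researchers face something similar when estimating how strongly people correct each error. Early attempts, spent learning the task, lower the figure for the session, so only the later, stable stretch should be fitted. In both fields, the aggregate gives a poor account of the part that one cares about.

That brings me to your proposal.

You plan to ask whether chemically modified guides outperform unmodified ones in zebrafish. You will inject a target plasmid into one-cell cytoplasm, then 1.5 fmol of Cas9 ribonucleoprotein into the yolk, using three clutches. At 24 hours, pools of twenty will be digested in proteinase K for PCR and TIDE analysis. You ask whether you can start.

Your digest is an aggregate too. The nuclear plasmid is your individual input, or your stable stretch of trials, and it will be mixed with cytoplasmic plasmid that probably never gets edited. Both kinds of guide will look worse than they are, and the gap between them will narrow. You might decide that modification does nothing when it helps considerably.

No choice of analysis window can rescue this, so you must, like the vision researchers, collect the component directly. Please isolate nuclei before digesting. Homogenise washed, dechorionated embryos on ice and pellet at 10,000 × g for 8 minutes. Resuspend, spin through 1 M sucrose at 5,000 × g for 8 minutes, and repeat that spin with a fresh cushion. Also raise both groups to about 3 fmol, because practice with plasmid targets calls for double the genomic dose.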